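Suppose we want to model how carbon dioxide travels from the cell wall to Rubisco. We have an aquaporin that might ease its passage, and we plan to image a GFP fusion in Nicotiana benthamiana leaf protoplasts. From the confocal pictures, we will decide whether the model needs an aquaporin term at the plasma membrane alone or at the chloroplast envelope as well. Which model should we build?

Your second term rests entirely on a green line around a chloroplast, so ask what is emitting there. In these cells, with excitation at 488 nanometers and detection from 499 to 535, chloroplasts can draw that line with their own fluorescence. You may object that chlorophyll is red and fills the organelle. The false rim appears nonetheless, and you could end up modeling a pool of protein that does not exist. It might come from chlorophyll, flavins or carotenoids. Nobody has settled that, so don't count on removing red light.

Instead, measure how quickly the fluorescence decays. On Leica's FAST FLIM, take a ×40 water objective of numerical aperture 1.1, excite at 473 nanometers, collect from 493 to 550 and accumulate ten lines. Use the labeled plasma membrane as your GFP reference. Does the rim contain a component with that lifetime? If it doesn't, you have no detectable envelope GFP, although traces could be missed.

Without that hardware, begin with GFP-free cells. Treat them like the expressing cells, Agrobacterium and all, because stress can change the background. Compare many cells from two preparations at identical settings. If control rims are absent or much fainter, keep your settings. If they are comparable, scan excitation and emission and reimage, starting at 482 nanometers with detection from 525 to 542. That window can give clean pictures, but it hasn't been compared with the standard one on the same microscope. Make sure real GFP stays bright, since a narrow window can hide weak signal.

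If a rim passes, use markers to separate the envelope from adjacent cytosol and membranes. Immunogold labeling can add independent support.

Now choose your model. Let these images justify an envelope term only when the signal differs from or clearly exceeds chloroplast background and sits on that membrane. Otherwise, build the plasma membrane version.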